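What have you learned when a search comes back empty? Scan DNA for two copies of a protein's favourite sequence, and you may miss where pairs of that protein most often sit. When the partners crowd together, one can prefer different bases altogether.

Or stain brain tissue for metals by autometallography. A blank section may still yield silver or bismuth by mass spectrometry, probably because the stain responds only to certain inorganic deposits. Both searches define their quarry too narrowly.

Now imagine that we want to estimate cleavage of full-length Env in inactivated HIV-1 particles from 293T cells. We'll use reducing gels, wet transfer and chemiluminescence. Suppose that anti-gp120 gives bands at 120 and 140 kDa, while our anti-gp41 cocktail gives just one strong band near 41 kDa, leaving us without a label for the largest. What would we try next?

Notice that our detector has proved itself on only one version of its target. Other versions could go unreported. Like the crowded DNA site or the unstained metal, uncleaved gp160 can escape a cocktail that finds free gp41 easily, and it can run at 140 kDa. We don't know why, and the evidence is slim. But call that band gp120, and you risk counting all the precursor as cleaved.

So call it probable precursor, and change probes. Try 2F5, against the membrane-proximal external region, at 2 µg/ml, if your strain has the epitope. Load Env-free particles and comparable known gp160 as controls. You're looking for specific staining, even faint, at 140 and none at 120. Ask also whether the lectin GNA favours that upper band. Then remove the glycans fully with PNGase F and blot for gp120. Glycoforms should collapse to about 60 kDa, while precursor should leave another band near 90.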